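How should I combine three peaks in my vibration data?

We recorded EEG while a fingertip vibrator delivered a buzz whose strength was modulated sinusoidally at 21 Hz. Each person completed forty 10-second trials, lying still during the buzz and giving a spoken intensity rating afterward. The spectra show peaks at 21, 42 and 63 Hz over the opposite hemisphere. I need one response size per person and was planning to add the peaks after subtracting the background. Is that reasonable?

Peaks like these arise because the nervous system does not turn a sinusoidal input into a perfectly sinusoidal output. The response repeats at the stimulus rate, and its shape puts some of the signal at multiples of that rate.

Adding them becomes misleading when people continuously rate a very slow stimulus, around one cycle per ten seconds. The task can then contribute harmonics of its own, so you would remove brief transients and use the fundamental alone unless the harmonics persisted without rating. Your stimulus cycles 21 times a second while people lie still, so no rating activity follows its cycles. Go ahead with the sum.

1. Fix an electrode cluster over the somatosensory area opposite the stimulated finger, and use the same reference and artifact rules for everyone.
2. Cut each trial to a whole number of cycles. Dropping the first second to exclude the onset response leaves nine seconds, or 189 cycles.
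3. Average each person's trials in the time domain, aligned to the modulation phase. This reduces activity that is not locked to the vibration.
4. Fourier transform that average and take the amplitude spectrum, A. Your bins will be 1/9 Hz apart.
5. Choose one set of harmonics for all participants, either in advance or from those that stand clear of the noise in the pooled spectrum. Keep mains interference out of both the target bins and the background bins.
6. At each chosen frequency, calculate B(f) = A(f) − the mean amplitude of nearby bins. Five bins on each side, skipping the immediately adjacent ones, would be a sensible choice.
7. Add the corrected amplitudes. With your three peaks, the score is B(21) + B(42) + B(63).

Report the cluster, harmonics and background bins so that others can reproduce the score. The spoken ratings give you no reason to record extra control runs or discard the upper peaks.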